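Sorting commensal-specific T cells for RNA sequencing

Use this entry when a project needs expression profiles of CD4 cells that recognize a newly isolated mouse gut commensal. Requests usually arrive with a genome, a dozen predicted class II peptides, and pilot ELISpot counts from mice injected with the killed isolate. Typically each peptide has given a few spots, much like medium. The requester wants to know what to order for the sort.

The pilot mice were primed with whole bacteria, so their low counts exclude no candidate. That response is probably shared among many epitopes. How much sensitivity this costs is unknown.

1. Immunize fresh groups subcutaneously with one peptide each, using 100 µg plus 25 µg LPS in incomplete Freund's adjuvant. This expands rare cells enough to test them. Include adjuvant-only controls.
2. On day 12, combine 500,000 CD4 cells from draining nodes and spleen with 300,000 irradiated naive splenocytes per well. The splenocytes process and present antigen.
3. Add whole killed bacteria at a titrated dose, because this tests whether the epitope emerges from the organism itself. Give separate wells peptide (25 µg/mL), irrelevant peptide, medium or ConA.
4. Develop for IFN-γ at about 46 hours and subtract medium counts. Require both bacterial and peptide recall above control mice, since an immunogenic peptide may never be naturally presented.
5. Order two passing candidates as tetramers, because some fail.
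6. Book sequencing only after enriched samples show more CD44-high CD4 binders in colonized than sham-treated mice, with minimal CD8 binding. Otherwise you may profile nonspecifically stained cells.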